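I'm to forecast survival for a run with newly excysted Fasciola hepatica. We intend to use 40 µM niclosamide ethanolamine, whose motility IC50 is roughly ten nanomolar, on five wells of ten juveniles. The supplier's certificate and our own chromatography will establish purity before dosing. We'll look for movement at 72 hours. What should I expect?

Impure compound is the obvious fear, but two purity checks cover that. More troubling is that I'd be reading the final outcome from a lesser effect, which flatters any treatment that achieves only the lesser one. A gene-repair construct can turn cells green through its separate reporter while scarcely producing the protein they lack.

Stillness is my green cell. I expect no movement, and writing "0% survival" would exaggerate killing. Many could be alive, though the sparse evidence won't support a figure.

Even a thousandfold excess over the motility IC50 can immobilise without killing. I'll forecast complete motility inhibition, and leave survival undetermined until I've stained the same flukes. That means three washes in warm phosphate-buffered saline, then 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 dark minutes at 37°C. My survival figure will be the green-only animals as a percentage of all examined.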